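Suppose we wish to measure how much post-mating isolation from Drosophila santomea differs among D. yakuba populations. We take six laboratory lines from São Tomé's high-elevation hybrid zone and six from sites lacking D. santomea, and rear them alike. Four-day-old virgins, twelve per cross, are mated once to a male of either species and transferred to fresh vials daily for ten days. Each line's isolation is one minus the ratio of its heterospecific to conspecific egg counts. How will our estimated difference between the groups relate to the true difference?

Your ratio has a useful property, which is that anything scaling a line's egg output equally in both crosses cancels. The food, yeast and vial surface all influence laying, and highland lines may respond differently to your rearing temperature, but each line is compared with itself. Any anaesthetic used to collect virgins is shared too, with four days for recovery. To distort the group difference, these would have to affect heterospecifically mated females selectively, and do so more in one group. I see no reason to expect much of that.

The daily transfer does more than supply food, since it also stimulates laying and removes eggs before larvae churn the surface. That helps you count accurately and lets differences in sperm depletion emerge over the ten days. The single mating prevents later conspecific sperm from masking the effect. Hybrid-zone females may be more reluctant to accept D. santomea, but provided you count only females seen to copulate, that mainly costs you time. Those that accept would have to be markedly unusual in their subsequent laying to bias the comparison.

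The count itself deserves a thought, because the male's seminal fluid stimulates laying and females can lay unfertilised eggs. Egg number therefore need not equal fertilisation. However, weaker stimulation and poorer sperm storage are both real parts of isolation after mating, and sustained laying depends on stored sperm. Unfertilised eggs could soften the contrast somewhat, but would have to be common and unevenly distributed between the groups to erase or reverse it.

I would expect your estimate to track the true difference in direction and approximate size, with no substantial bias built into the handling. Treat the six lines per group as your replicates, and describe the result as post-mating isolation expressed in egg production, since hatching failure and hybrid sterility are separate components.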